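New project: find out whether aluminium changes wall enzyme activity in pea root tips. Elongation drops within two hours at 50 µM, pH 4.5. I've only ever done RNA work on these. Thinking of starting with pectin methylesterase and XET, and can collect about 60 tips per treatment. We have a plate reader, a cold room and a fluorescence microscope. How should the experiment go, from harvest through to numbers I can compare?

I'd measure PME in extracts and XET in intact roots. Treat seedlings with or without 50 µM aluminium chloride in 0.5 mM calcium chloride, pH 4.5. Sample at 30 minutes and two hours, recording elongation, and repeat on four separate days. Each time point gets 20 tips for PME and 10 for XET.

For PME, freeze and grind the terminal 5 mm, then extract for an hour in the cold room in 300 µL of 1 M NaCl, 20 mM HEPES, pH 7. The salt releases wall-bound enzyme. Spin, then incubate 10 µL with 0.5 mg/mL highly esterified pectin at pH 7 and 30°C. Measure methanol using alcohol oxidase and Purpald at 550 nm, with methanol standards and boiled-extract blanks. Establish linearity on spare tips first, and report nmol per minute per tip and per mg protein.

For XET, incubate roots for an hour in about 5 µM sulforhodamine-labelled xyloglucan oligosaccharides at pH 5.5. Wash in ethanol and formic acid, then overnight in 5% formic acid. Image at fixed exposure and subtract boiled-root background. Measure by distance from the apex, remembering that aluminium shortens the growth zone.

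Compare treatments paired by day, so n is four. Also add aluminium to control extract at pH 4.5, because the standard assay can miss direct effects of ions on existing enzyme. Desalt that extract first, since NaCl itself can stimulate PME. If treated and control extracts look alike, measure pectin methylesterification in a further batch of tips before concluding that PME activity in the root is unchanged.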